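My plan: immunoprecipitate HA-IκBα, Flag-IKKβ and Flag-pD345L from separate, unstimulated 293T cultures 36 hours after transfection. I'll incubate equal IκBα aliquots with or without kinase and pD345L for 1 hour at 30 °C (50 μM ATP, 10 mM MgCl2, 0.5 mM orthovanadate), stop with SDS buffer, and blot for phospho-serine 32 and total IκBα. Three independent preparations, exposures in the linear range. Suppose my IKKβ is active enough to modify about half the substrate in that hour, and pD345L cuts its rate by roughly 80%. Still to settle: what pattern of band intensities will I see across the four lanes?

Your IκBα could arrive with some serine 32 already phosphorylated. However, the cells are unstimulated, the kinase was expressed separately, and phosphorylated IκBα is rapidly degraded in cells. I would expect a few percent at most, as a rough estimate, against the 50% you generate. Equal aliquots carry the same background, so it cancels on subtraction, though not in a raw ratio. It would have to reach tens of percent to obscure the pattern.

What does not automatically cancel is anything accompanying the pD345L precipitate, since only two lanes receive it. Endogenous IKK could add signal, but should be scarce and mostly inactive, and your pD345L-only lane checks for it. A passenger serine phosphatase, poorly blocked by vanadate, could remove signal, but washed precipitates are unlikely to carry enough to rival the kinase. A mock Flag precipitate in the other lanes would match the beads and general contaminants.

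Substrate depletion slightly compresses the difference. Assuming first-order kinetics, 50% conversion corresponds to about 0.69 per hour, and a fifth of that rate gives about 13% conversion. ATP should remain in ample excess.

You should therefore see a faint or absent phospho-serine 32 band with IκBα alone, a strong band with IKKβ, a clearly weaker band with IKKβ plus pD345L, and roughly background with pD345L alone. After background subtraction, expect about 0, 100, 20–30 and 0, respectively. Total IκBα should be equal across all four lanes, perhaps with a slight upward shift or doublet where it is phosphorylated.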